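A deficiency can go undetected when a system is examined only under forgiving conditions. Arabidopsis seedlings with mildly reduced auxin, a growth hormone, make almost ordinary roots on horizontal plates in constant light. On vertical plates moved from darkness into light, their roots lose direction and their tips degenerate, for unknown reasons. The first setting is a poor guide to the second.

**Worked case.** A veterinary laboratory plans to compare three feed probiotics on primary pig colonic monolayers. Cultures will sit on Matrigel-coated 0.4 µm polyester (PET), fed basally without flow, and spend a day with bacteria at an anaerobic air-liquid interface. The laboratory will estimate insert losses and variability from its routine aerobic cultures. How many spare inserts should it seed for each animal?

The aerobic cultures, like the horizontal plates, may conceal a weakness that the experiment will bring out. Losses would then be underestimated, and the probiotics ranked on a few damaged survivors. Human colonic monolayers on this support do well in air but can mostly die or detach in anaerobic coculture. Pig cells may behave likewise, in which case spares would fail along with the rest.

The number must therefore come from a pilot that includes both anoxia and bacteria. Compare standard inserts with the support that works for human cells, 8 µm PET with an anchored collagen I film. Large pores by themselves prevent confluence. Treat the PET with plasma, 5% aminopropyltriethoxysilane and 1% glutaraldehyde, gel neutralised 1 mg/mL collagen on top, and dry at 40 °C for at least five hours. Rinse and coat with 1% Matrigel. Image coverage across each membrane, choose the support that stays covered, and calculate spares from its losses after the full exposure.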